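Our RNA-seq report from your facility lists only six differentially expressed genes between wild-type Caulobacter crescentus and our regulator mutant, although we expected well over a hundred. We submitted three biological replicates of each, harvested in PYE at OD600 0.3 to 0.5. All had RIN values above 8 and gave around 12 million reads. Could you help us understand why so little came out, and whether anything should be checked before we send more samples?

My best bet is that one sample is swapped or behaving as an outlier, since either can erase most of the significant genes in a three versus three comparison. Your RNA quality is good, and 12 million reads is ample if most map to mRNA. Please hold off on new samples until the existing data have been checked.

The quickest test is to view a PCA plot alongside each sample's read coverage across the regulator. These are the causes I would consider, in order:

- A sample may be mislabeled or mixed. Look for a mutant clustering with wild type or carrying wild-type reads at the mutation. Correct a confirmed swap, or drop a mixed sample, and rerun.
- The replicates may vary too much. If they group by harvest day or OD, add that factor to the model, provided it is not confounded with genotype.
- Too few reads may be usable. Ribosomal RNA depletion can be poor in GC-rich bacteria, and RIN will not reveal this. With fewer than about two million reads assigned to coding genes, sequence deeper or remake the libraries from leftover RNA.
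- The analysis may be hiding genes. Check the strandedness setting and that the genome and annotation match (NA1000 or CB15), then try an adjusted p-value below 0.05 with no fold-change cutoff.
- The regulator may be inactive in PYE, or the mutant may have a suppressor. Tight replicates with unchanged known targets would point here.

If the data pass these checks, restreak and verify the mutant from frozen stock, then test three or four expected targets by RT-qPCR in PYE and under a likely activating condition. For a cell cycle regulator, synchronized cells may reveal effects that mixed cultures dilute.

For a repeat, grow four replicates per strain side by side, harvest within about 0.05 OD units of each other, and stabilize the RNA immediately.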